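A protein found only on malaria parasites that clump red cells looks, at a glance, like the glue. Yet it can be a bystander, possibly displayed beside the real adhesive. Searching only for exclusive proteins misses that adhesive, because parasites that don't clump also transcribe its gene weakly.

Food microbiologists face a comparable problem when they accept only Listeria innocua isolates fingerprinted with two enzymes. Some persistent clones yield nothing with one, perhaps because their DNA is methylated, and the factory's residents go undercounted. A tidy entry requirement has again decided which truths can be seen.

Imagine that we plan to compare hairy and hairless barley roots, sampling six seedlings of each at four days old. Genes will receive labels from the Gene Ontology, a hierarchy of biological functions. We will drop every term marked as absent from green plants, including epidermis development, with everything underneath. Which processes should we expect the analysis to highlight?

The entry requirement this time is a clean family tree for each label. Epidermal cell fate specification, which curators use for root genes, fails because it descends from epidermis development. Like the missing clone, it cannot appear however important it is. Surviving categories, perhaps cell wall metabolism, could take the credit as the bystander protein does.

Expect an incomplete answer, because deleting everything below a non-plant term deletes some real plant biology. Assemble the permitted labels from experiments across green plants, then add plant-only terms and all ancestors. Read the evidence wherever a restriction conflicts, and keep real plant processes. Give each prediction outside that set its most specific allowed ancestors, as hypotheses, before comparing the roots.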